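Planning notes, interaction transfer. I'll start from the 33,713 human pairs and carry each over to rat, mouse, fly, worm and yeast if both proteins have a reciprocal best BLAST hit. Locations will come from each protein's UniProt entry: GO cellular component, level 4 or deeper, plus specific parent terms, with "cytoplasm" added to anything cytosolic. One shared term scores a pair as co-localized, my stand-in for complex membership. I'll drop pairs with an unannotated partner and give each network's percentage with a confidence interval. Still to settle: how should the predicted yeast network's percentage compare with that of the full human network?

Reciprocal best hits act as a strong filter. Pairs that reach yeast need two anciently conserved partners, which favours ribosomes, proteasomes, polymerases and splicing machinery over transient animal signalling interactions. Members of such complexes usually share a location.

If a higher yeast percentage nevertheless led to a wrong conclusion, the likeliest culprit would be the switch of annotation source. Yeast proteins have been localized systematically, and a single shared term as broad as "cytoplasm" suffices for a match. Dropping unannotated pairs does not equalize annotation depth, and confidence intervals cannot reveal this bias. It could plausibly account for a sizeable part of the gap, but should mostly push in the same direction as conservation. Reversing the ordering would require conserved complex partners to be annotated less consistently in yeast than typical partners are in human, which is unlikely.

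The predicted yeast network should therefore be much smaller and show a clearly higher co-localized percentage than the full human network. Before the whole increase is attributed to complexes, the transferred pairs should also be scored with their human annotations, and each network compared with shuffled pairings of its own proteins. An excess that survives both checks would support preferential conservation of complexes.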